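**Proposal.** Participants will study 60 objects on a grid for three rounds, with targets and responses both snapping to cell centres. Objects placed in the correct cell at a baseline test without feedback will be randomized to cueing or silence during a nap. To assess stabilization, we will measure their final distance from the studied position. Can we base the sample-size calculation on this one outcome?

**Review.** A fixed, modest amount of practice followed by scoring against the truth made me pause. People can leave such practice with slightly wrong memories, which cues presumably preserve as they stand. Distance from the target then misses much of the movement around the remembered spot, and a study powered on it might be built around the wrong measure.

That requires a gap between the baseline placement and the target. Your randomized objects have none, since each was placed in the correct cell and snapped to its centre. Distance from baseline and distance from the studied position will be the same number on every trial.

Go ahead with the single outcome. Power a paired comparison of cued and silent objects for the smallest difference you care about.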